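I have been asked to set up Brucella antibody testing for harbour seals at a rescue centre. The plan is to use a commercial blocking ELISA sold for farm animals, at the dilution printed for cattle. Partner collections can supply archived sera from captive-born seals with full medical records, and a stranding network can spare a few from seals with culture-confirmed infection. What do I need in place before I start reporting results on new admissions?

These are seal sera, and the printed dilution was chosen for cattle. That kind of transfer goes wrong in dolphins. With INgezim Brucella Compac 2.0 at its 40% cut-off, about one in four zoo dolphins considered uninfected reads positive at 1:5, and about one in fifteen at 1:10. At 1:20 they read negative while culture-positive striped dolphins remain detectable, but 1:40 can lose an infected animal. Seals may or may not behave alike, so 1:20 has to earn its place here.

First, I will request about 40 negative seal sera. Each donor must have had no wild contact, no compatible illness and negative serology in the past. Rescue admissions cannot fill that role. I will also request several culture-positive sera, since negatives alone would never show me that I had diluted too far.

Second, I will run both groups in duplicate at the cattle dilution and at a final 1:20, which is 5 µL serum plus 95 µL diluent for a 100 µL well.

Third, I will read optical density (OD) at the kit's specified wavelength, calculate percent inhibition as 100 × [1 − (sample OD / negative control OD)], and classify each serum without altering the kit's cut-off.

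Fourth, I will compare the calls with each animal's known status. If the cattle dilution gets both groups right, I can keep it. If it flags negatives, and 1:20 clears them while retaining the infected seals, I will adopt 1:20.

Finally, if neither separates the groups, I can try both groups in duplicate at 1:5, 1:10, 1:20 and 1:40. I would pick the dilution that detects the most culture-positive seals with no false positives, and send any negatives that keep reacting for testing by another method.

I will order the reference sera now and freeze admission samples until that panel has settled the dilution.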